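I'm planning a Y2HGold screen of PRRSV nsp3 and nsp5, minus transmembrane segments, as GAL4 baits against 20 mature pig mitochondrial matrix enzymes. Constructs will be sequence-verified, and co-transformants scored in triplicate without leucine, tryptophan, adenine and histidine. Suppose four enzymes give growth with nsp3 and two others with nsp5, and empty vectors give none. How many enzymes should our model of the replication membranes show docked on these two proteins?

Two-hybrid screening was built around soluble proteins brought together in the yeast nucleus. Reading a hit as a cellular complex silently assumes that the partners also share a compartment in their own cell, and yours normally don't. Nsp3 and nsp5 sit in ER-derived membranes, with their loops facing the cytosol or lumen. Mature matrix enzymes lie behind two mitochondrial membranes. Their precursors cross the cytosol briefly and largely unfolded, and even ER-mitochondrial contacts don't expose the matrix. By removing the transmembrane segments and targeting presequences, you have removed what keeps these proteins apart.

Truncated baits can also expose sticky surfaces that empty vectors won't reveal. That could explain some hits, although different partners for each bait argue against indiscriminate binding. Even perfectly real binding would leave the access problem. Infection might release or reroute an enzyme, but this screen gives no evidence of that.

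Your model should show none docked on this evidence. Report six candidate interactions in yeast, four with nsp3 and two with nsp5. Add an enzyme only after showing, in infected pig cells, that it has a pool outside mitochondria and associates with the full-length viral protein there. Use imaging and proximity labelling in intact cells, since detergent lysis before co-immunoprecipitation would mix the compartments again.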